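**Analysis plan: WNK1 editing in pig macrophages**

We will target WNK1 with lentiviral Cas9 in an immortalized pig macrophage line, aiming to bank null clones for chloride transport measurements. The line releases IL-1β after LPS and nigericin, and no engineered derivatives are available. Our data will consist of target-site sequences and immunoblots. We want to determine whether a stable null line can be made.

A hasty analysis would take an absence of null clones to mean that the guides failed or that WNK1 is indispensable. In immortalized mouse bone marrow macrophages, nulls are unrecoverable by cloning with an intact NLRP3 inflammasome, yet are obtained when NLRP3, ASC or caspase-1 is missing. Pig cells may share this barrier, so we will test before cloning.

Separate pools will be edited at WNK1 and at a neutral site. Near days 3, 10 and 21, we will calculate the percentage of reads carrying frameshifts and assess WNK1 protein.

Weak editing at both sites will send us back to improve delivery. Persistently abundant WNK1 frameshifts with sustained protein depletion will justify routine cloning. Scarcity or decline confined to WNK1 will suggest selection, without identifying its cause or showing that cells died.

In that last case, our first attempt at a remedy will be to make an ASC-deficient derivative and repeat the measurements. We will clone from that derivative if it preserves the knockouts, and otherwise delete WNK1 acutely before each transport assay.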